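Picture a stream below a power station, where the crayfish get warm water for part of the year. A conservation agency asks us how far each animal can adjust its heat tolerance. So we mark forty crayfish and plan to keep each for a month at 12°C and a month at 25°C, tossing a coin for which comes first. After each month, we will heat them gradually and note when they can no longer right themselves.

That coin won't protect us. Warm living and heat testing may leave tolerance elevated after a month of cold, with no matching effect going the other way. Mixing the orders just dilutes the error, and we underestimate flexibility.

So begin everyone cold, or give the animals leaving warm water six to eight weeks. This is reasoning from one fish species, so check it. If you run both orders, compare them at 12°C and separately at 25°C, with confidence intervals. Disagreement only in the cold points to lingering warmth.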